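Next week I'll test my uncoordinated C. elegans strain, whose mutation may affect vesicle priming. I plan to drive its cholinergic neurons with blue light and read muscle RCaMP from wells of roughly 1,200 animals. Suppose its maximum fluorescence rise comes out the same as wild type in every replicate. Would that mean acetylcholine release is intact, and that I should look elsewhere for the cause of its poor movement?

No, because *unc-13(e1091)* has a severe priming defect and still peaks normally. Its signal just sinks earlier. I need 120 seconds of stimulation, with each offset-corrected ΔF trace divided by its own peak and laid over wild type. First I'll confirm that *unc-17(e113)* separates from wild-type scatter in my hands. An early fall in my strain would support a defect without locating the step. No early fall would leave priming open, as *unc-18(e234)* lacks one too. I'll keep release on my list and record the full two minutes.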